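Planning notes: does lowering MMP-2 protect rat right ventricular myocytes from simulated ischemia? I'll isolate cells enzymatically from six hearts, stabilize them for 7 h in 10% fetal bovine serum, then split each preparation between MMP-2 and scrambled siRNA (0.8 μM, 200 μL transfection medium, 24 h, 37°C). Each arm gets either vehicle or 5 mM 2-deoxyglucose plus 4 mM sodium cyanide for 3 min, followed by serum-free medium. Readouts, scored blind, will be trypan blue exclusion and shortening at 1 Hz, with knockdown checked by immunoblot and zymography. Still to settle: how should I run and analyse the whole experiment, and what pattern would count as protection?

My first question is whether the two siRNA arms differ before ischemia. They share a heart, transfection and 31 hours of culture, so general deterioration should largely cancel. But MMP-2 can cleave contractile proteins, and lowering it could improve shortening in unstressed cells. If both arms lost 40% of their shortening, a 25% baseline advantage would persist and look like protection. That is plausible, but my vehicle groups let me separate the two effects.

Would losses during handling cancel too? Dead myocytes detach, and only responsive cells yield shortening measurements. If more scrambled cells die, washing and scoring survivors would flatter that arm and hide protection. After only three minutes of inhibition I expect modest killing, but I'll count floating cells and record the fraction of rods that follow pacing.

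Serum also contains bovine MMP-2, which would add to both zymography lanes and understate knockdown. With washed cell lysates this should be minor, and I'll keep a medium-only lane.

So I'll run the design as planned, with all four conditions from every heart. I'll first check that cultured cells still pace and that three minutes gives measurable, submaximal injury, then confirm knockdown in sister wells at the time of challenge. I'll match the solutions for pH, since cyanide is alkaline, and for osmolarity, give vehicle wells identical washes, and stagger wells to keep recovery time fixed, say at 20 minutes. Averaging cells within each condition gives me six independent sets, in which I'll test the siRNA-by-ischemia interaction with heart as a block, using log shortening and logit viability. Protection means a smaller loss relative to its own vehicle control in the knockdown arm. Preserved shortening with unchanged viability and pacing fraction would mean functional protection, whereas proportionally higher shortening in both conditions would mean only better baseline contractility.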